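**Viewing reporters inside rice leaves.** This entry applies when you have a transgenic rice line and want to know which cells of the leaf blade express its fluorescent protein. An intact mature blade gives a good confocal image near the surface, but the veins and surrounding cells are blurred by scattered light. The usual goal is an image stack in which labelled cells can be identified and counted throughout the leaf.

1. Choose the fixation by the exact protein, because a routine short fixation can yield transparent tissue that has lost its signal. Allow 1.5 hours for tdTomato, mKOκ or mTurquoise2, and three hours plus scraping for mClover3. Image mNeonGreen in scraped living tissue, as even overnight fixation preserves it poorly.
2. For mClover3, draw a razor over the wet adaxial surface two or three times. This may help fixative enter, although that explanation is unproven.
3. Immerse 5 mm segments in fresh 4% formaldehyde with 0.1% Silwet L-77, which wets the leaf.
4. Maintain vacuum at room temperature throughout, cycling it five times at first and then every quarter of an hour. Finish the full period, since sinking does not prove fixation.
5. Rinse away fixative with two one-minute PBS washes.
6. Agitate gently in ClearSee to reduce scattering, changing it every one to three days. Young leaves need four days and older ones up to four weeks.
7. Before counting, compare live, fixed and cleared pieces of a positive leaf at matched settings and depth. These conditions have only qualitative support, and wild type cannot expose reporter loss.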